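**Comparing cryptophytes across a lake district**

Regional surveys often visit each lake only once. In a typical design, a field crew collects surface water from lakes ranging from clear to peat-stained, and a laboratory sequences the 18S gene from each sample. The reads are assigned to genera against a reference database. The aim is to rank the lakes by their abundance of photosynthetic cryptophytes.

Base the ranking on cells examined for plastids. Discarding CRY1 and Goniomonas reads is insufficient, because other aplastidic cryptophytes seem to fall within photosynthetic genera, allowing a lake rich in heterotrophs to rank highly. Fix cells at every site, label them with a general cryptophyte probe by amplified in situ hybridization (CARD-FISH), and score chloroplast autofluorescence, confirming that it survives processing. Multiply the plastidic cryptophyte fraction of all eukaryotes by eukaryotes per milliliter. Evidence across lakes is sparse, so tally aplastidic cells as well to learn where reads mislead.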